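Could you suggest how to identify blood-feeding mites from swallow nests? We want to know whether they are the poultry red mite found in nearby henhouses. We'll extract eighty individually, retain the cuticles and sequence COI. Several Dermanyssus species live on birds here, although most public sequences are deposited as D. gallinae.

You will be consulting a catalogue dominated by one familiar name. If an obscure relative was ever entered under that name, later specimens inherit the error, and with few correct entries for the relative, there may be no rival hit.

A wild-bird mite could thus come back as D. gallinae, and swallows be wrongly blamed for infestations. I only suspect this for mites, but among ticks, Ixodes acuminatus matches the 16S of a complete "I. ricinus" mitogenome, JN248424.2, without a single difference.

Even a perfect hit therefore needs its label checked. Collect several independent voucher sequences for every local Dermanyssus, generating any that are lacking. Align your exact COI fragment, build a bootstrapped maximum-likelihood tree, and hold back references that sit away from their species. Name your mites from the verified clusters, confirming with the mounted cuticles and a second marker, a nuclear one if hybrids are plausible.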